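What else might your label be labelling? In mice, a Rorc reporter used to count innate lymphoid cells also marks T cells. Those with little surface receptor escape exclusion, and because T cells are so abundant, they can make up most of the supposed innate population.

In human blood, streptococcal capsule sugars serve as probes for B cells that recognise each capsule type. Other B cells bind them too, probably using receptors for sialic acid, and are counted as specific.

The mechanisms differ, but each time an unexpected population meets the selection rule and is mistaken for the intended one.

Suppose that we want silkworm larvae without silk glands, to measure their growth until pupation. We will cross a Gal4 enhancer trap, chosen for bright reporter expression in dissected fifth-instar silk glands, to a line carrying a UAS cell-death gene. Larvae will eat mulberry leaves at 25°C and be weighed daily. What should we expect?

The selector was judged in one organ at one age, but will act in the whole animal at every age.

- The Gal4 line matches the reporter or probe.
- Silk gland cells match the intended immune cells.
- Any other expressing tissue matches the intruders.
- Harm blamed on gland loss matches the inflated count.

Poor growth or death could therefore overstate the need for silk glands, although for this line that remains a suspicion. Unlike miscounted cells, killed cells cannot be excluded afterwards, so screening must come first.

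Drosophila provides the model. Its salivary gland drivers AB1, C147, T155 and 34B yield no surviving larvae with UAS-hid, probably by acting in vital tissues. GawB-derived hsp70-Gal4, unshocked and kept below 30°C, removes the glands and permits pupariation on fresh, moist yeast paste. That recipe cannot be assumed to transfer, but the screen can. Survey reporter expression throughout the body in every instar, then look for missing glands in living larvae. If all die, try another driver before calling the glands essential.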